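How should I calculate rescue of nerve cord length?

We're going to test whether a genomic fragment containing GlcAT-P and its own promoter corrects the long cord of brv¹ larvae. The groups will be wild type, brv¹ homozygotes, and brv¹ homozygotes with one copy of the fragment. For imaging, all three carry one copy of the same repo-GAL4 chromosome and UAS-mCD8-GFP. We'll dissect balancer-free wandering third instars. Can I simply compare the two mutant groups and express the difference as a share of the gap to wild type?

Yes, that comparison is right for your design.

Rescue measurements go astray when the rescued animals carry a driver chromosome that the comparison mutants lack. In brv¹ larvae, a repo-GAL4 chromosome adds nearly half again to the cord's length, so introducing it together with a rescue construct can conceal shortening. In your experiment, the same driver chromosome and reporter are already present in every group. Whatever they contribute is included in your mutant baseline, and the fragment is what separates the two mutant groups.

You can proceed in the usual way.

1. Raise the three groups at the same temperature and density, and collect wandering third instars as planned.

2. Dissect, mount and image them identically. Code the files, and measure each cord between the same anatomical landmarks, taking one value per larva.

3. Find the mean of each group. Let W stand for your labeled wild type, D for the mutants without the fragment, and R for the mutants with it.

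4. Report D − R in micrometers, with a 95% confidence interval. A Welch interval for two independent means will do. Its standard error is the square root of (s_D²/n_D + s_R²/n_R), where s is a group's standard deviation and n is its number of larvae.

5. Calculate the share you describe as (D − R)/(D − W). Zero means that the fragment left the length unchanged, and one means that it brought the cord back to the length of your labeled wild type.

6. Plot the individual larvae with the group means, and give the full genotypes in the legend.

If the interval for D − R lies above zero, conclude that the fragment shortens the mutant cord in this labeled background, and use the fraction to say how much of the gap it closes.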